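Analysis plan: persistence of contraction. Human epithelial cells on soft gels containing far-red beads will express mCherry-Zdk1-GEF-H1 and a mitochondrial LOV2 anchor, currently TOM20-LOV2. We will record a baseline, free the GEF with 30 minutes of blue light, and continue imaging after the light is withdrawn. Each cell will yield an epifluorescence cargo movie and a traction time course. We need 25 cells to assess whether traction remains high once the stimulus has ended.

Sustained traction can arise either because a cell remembers the stimulus or because its GEF-H1 was never recaptured. LOV2's reversion within tens of seconds cannot exclude the latter, since the plain anchor tends to aggregate.

**Design.** We will place moxBFP, with a coiled-coil linker on each side, between TOM20 and LOV2, imaging it only at the end to avoid activation. Expecting to lose about half the cells even so, we will record at least 50. Light will step down over 10 minutes, followed by at least 30 dark minutes.

**Eligibility.** F is the bleach-corrected minimum cargo intensity in a region avoiding the nucleus and dense mitochondria. For each cell, we will calculate R = (F_lit − F_end)/(F_lit − F_base) from full-release, final and baseline frames. Inclusion requires visible mitochondrial return and R of at least 0.8, our own prespecified cutoff.

**Reporting.** Persistence will be tested only in eligible cells, because pooling would disguise failures as uniform partial recovery. We will report exclusions and aggregates. The redesign's benefit is unquantified, so a pilot will check our yield.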